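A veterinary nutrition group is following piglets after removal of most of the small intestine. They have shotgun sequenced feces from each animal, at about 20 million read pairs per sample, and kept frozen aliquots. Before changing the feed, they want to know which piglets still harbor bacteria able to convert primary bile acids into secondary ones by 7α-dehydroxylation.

The calling rule follows from where the reads originate. For any bai gene:

Observed hits ≈ carrier fragments × fraction recognized + hits from homologs.

Take the last term first. The genes baiA, baiB, baiCD, baiF and baiH belong to large enzyme families, so noncarriers can probably supply matches to them all. In human short bowel stool, all five can appear with almost no secondary bile acids. Summing them or requiring agreement therefore preserves the error. Background is lower for baiE, so it should decide. The genes baiG and baiI add support, but some producers lack them.

The fraction recognized depends on your references. A narrow set misses divergent carriers, while loosening thresholds admits baiE-like genes from outside complete operons. The remedy is more diverse references.

Finally, carrier fragments ≈ read pairs × carrier abundance × gene length / genome length. With 20 million pairs, 0.1% abundance, a 500 bp gene and a 3.5 Mb genome, expect about three, so rare carriers can be missed.

These considerations give the steps.

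1. Collect all eight Bai proteins, where present, from Clostridium scindens, uncultured Oscillospiraceae (CAG:103, UBA11811), Dorea sp. AM58-8 and Eubacterium sp. c-25. Add homologs as decoys.
2. Align reads, starting at 80% identity over 30 residues, and require two independent fragments per gene.
3. Tabulate genes by piglet, and discount those that stay common without the rest of the operon.
4. Call baiE with baiG or baiI positive, checking that the five widespread genes accompany them. Call the absence of all three negative.
5. Flag other patterns and inspect their alignments. If forced to choose, follow baiE.

This rule rests on limited human evidence, and pigs may carry lineages these references miss. Check it by measuring bile acids in some frozen aliquots, allowing for the different porcine bile acid pool.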